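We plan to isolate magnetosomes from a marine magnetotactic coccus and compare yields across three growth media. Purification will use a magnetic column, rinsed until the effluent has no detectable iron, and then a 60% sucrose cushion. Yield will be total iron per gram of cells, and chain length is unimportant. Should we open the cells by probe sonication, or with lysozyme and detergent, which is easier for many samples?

Best answer: Dissolved iron from the media is the obvious worry, but your rinsing deals with that. What remains is the assumption that everything held back is product. A separation keeps whatever shares the selected property, and an indiscriminate assay then adds it all together, overstating the part you care about. Something comparable happens when glycolysis is gauged by acidification. Cells without sugar still give a reading, whose origin is unsettled, and counting it can inflate their capacity.

Your column could retain unbroken cocci along with free crystals, and they would bring all their other iron. A medium that produces tougher cells might then be mistaken for one that produces more magnetosomes.

In established magnetosome preparations, unlysed cells can persist through repeated magnetic washes and 60% sucrose, and magnetite is estimated at only 25–45% of cellular iron. On paper, with equal recovery, 90% lysis gives a 25–45% overestimate, against 2–4% at 99%. Those are roughly the lysis levels to expect from enzymes and sonication respectively, so the poorer method can appear to yield more. For your coccus and column, that remains something to test.

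Choose sonication, starting with 20 minutes, pulsed and cold. Count cells from each medium before and after with a permeant DNA stain, and search the products by electron microscopy. Compare an aliquot that is disrupted again and rewashed with one that is only rewashed. If extra iron and cells vanish together, extend the disruption and repurify before comparing media.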